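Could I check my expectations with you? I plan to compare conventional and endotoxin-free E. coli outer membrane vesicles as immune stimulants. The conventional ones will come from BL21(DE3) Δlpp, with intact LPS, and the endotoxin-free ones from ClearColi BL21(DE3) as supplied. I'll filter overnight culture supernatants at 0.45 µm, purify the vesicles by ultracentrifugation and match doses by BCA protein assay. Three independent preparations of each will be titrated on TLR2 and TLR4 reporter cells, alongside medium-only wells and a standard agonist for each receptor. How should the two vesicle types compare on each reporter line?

Let me start with what each receptor sees. TLR4 with MD-2 responds strongly to the hexa-acylated lipid A in your conventional vesicles. ClearColi instead makes tetra-acylated lipid IVA, which does not activate human TLR4, although it can weakly activate the mouse receptor. TLR2 responds mainly to lipoproteins, which both strains make.

I do wonder whether the lpp deletion makes your reference misleading, since it loosens the outer membrane, changes vesicle cargo and removes an abundant TLR2 agonist. To overturn the comparison, though, it would have to remove most of the stimulatory LPS or nearly all the lipoprotein activity. It does neither. The vesicle surface is still rich in hexa-acylated LPS, and Pal and dozens of other lipoproteins remain. Altered cargo could shift potency per microgram of protein, perhaps by a few-fold as a rough guess. That could affect which TLR2 curve sits further left, but it is small beside a TLR4 gap that should span orders of magnitude. I would keep your strains.

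Assuming human reporters, expect the conventional vesicles to give a strong, dose-dependent TLR4 response, with ClearColi vesicles at or near the medium-only background. On TLR2 cells, both should give clear, dose-dependent activation, probably over a broadly similar dose range. The endotoxin-free vesicles should therefore lose TLR4 activity while remaining good TLR2 stimulants.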